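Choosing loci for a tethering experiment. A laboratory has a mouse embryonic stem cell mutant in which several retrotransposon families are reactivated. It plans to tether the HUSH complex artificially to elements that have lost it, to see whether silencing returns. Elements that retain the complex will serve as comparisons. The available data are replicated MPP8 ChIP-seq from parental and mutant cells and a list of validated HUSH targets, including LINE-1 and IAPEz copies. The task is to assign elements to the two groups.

Assign the groups using TASOR, the defining HUSH subunit, profiled in both lines. MPP8 also binds chromatin independently of HUSH, notably at TRIM28-bound LTR elements, so its signal can rise at a validated target that has lost the complex. Sorting by MPP8 could put such elements in the wrong group. Calculate log2(mutant/parental) from normalized signal for each subunit, separating TRIM28-bound from unbound sites and LTR from LINE-1 elements. Wherever TASOR falls, score HUSH as reduced, even if MPP8 rises. Without TASOR data, leave TRIM28-bound elements unassigned.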